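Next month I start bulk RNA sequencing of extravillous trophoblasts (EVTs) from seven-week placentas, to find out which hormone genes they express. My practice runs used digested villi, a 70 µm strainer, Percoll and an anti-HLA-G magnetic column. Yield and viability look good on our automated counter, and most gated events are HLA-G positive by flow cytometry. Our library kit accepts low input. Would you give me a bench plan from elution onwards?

The step that matters most is separating your EVTs from syncytiotrophoblast fragments before lysis. These multinucleated pieces are weakly HLA-G positive and can follow EVTs through the strainer, gradient and column. Each brings several cells' worth of RNA, rich in the hormone transcripts you want to study. Your flow gates may exclude them or score them as positive, and another column may simply recapture them.

1. Elute into about 1 mL of cold buffer and hold the tube on ice.
2. Stain a sample with Hoechst and view it by bright field and fluorescence. Classify several hundred objects and measure their diameters. EVTs are small with one nucleus, whereas fragments span roughly 25–80 µm and hold about 5–15 nuclei.
3. Spread the suspension thinly in a dish and collect the small cells with a micropipette under the microscope. Save some fragments separately as a syncytial reference.
4. If picking is impractical, try a mesh between your measured sizes, around 20 µm. Check both fractions, since fine meshes may retain large EVTs. A 40 µm mesh lets smaller fragments through.
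5. Count again. Zero fragments in 600 objects means less than about 0.5% at 95% confidence. Set aside cells for HLA-G and hCGβ staining.
6. Centrifuge at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse at once.

Your libraries should show abundant HLA-G and MMP2, with CGB-family transcripts far below the reference. Use VIM, CD68 and HBB to detect stromal, macrophage and erythroid carryover. CSH1 and PSG expression cannot prove contamination, because EVTs make CSH1 and several PSGs themselves. Avoid CDH1 depletion, which would also remove some EVTs.

Support for manual separation is limited, and the mesh and volumes need validating in your practice runs. Fragment numbers probably depend on digestion, so inspect every preparation.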